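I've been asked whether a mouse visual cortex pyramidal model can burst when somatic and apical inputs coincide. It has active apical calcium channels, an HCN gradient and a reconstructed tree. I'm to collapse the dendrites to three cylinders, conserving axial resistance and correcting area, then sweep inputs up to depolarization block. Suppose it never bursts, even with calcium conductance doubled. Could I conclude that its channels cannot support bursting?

Too weak a stimulus would be the usual objection, but the sweep goes all the way to block. I'm more bothered that I'd be judging channels after moving the places where they act. A collapsed tree is shorter, even with its area made good. When firing depends on an exchange between two excitable regions, closing the gap can delete a pattern, probably by tying their voltages too closely.

The direction has to be looked up or tested: a Purkinje model loses tonic firing, whereas neocortical pyramidal models can lose bursts. Their calcium spikes can fail on short trunks despite added conductance, so my doubling would prove little. I might blame the channels for a fault of geometry.

I'll first run a few pairings in the full tree. Then I'll put one long, thin compartment with active dendritic membrane between the reduced soma and its dendrites. That repair rests on a single Purkinje model, so it needs checking here. Using our axial resistivity, and refreshing the area correction, I'll scan its length upward and downward, because excess length also removes bursts, and accept only a version showing every mode of the full cell.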